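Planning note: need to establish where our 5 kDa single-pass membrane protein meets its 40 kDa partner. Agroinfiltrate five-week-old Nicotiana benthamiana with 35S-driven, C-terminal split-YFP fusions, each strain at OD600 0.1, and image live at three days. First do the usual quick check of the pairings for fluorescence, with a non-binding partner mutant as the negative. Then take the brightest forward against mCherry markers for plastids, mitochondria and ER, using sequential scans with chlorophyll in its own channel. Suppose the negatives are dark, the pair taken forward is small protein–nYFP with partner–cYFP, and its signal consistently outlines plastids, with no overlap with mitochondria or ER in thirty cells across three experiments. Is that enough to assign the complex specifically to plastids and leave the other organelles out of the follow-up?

Your first worry with a plastid signal would be chlorophyll, but sequential scans, a separate chlorophyll channel and dark negatives deal with that. Split YFP can also assemble by itself, although the non-binding mutant argues against this, provided it accumulates. Cytoplasm or ER squeezed around a chloroplast can mimic an envelope, but consistent outlines without ER overlap make that less likely. Thirty cells over three experiments is reasonable replication, so I would accept that this pair of fusions meets at the plastid periphery.

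The harder step is from there to plastids only. All thirty cells report on the same construct pair, chosen for brightness, and brightness reflects accumulation and favourable geometry rather than faithful targeting. At typical split sites, nYFP is about 17 to 19 kDa and cYFP about 8 to 10 kDa, so your small protein carries a tag over three times its own mass. In so short a protein, targeting depends largely on the transmembrane segment and its flanking charges, and modest changes can shift it among the plastid envelope, mitochondria and ER. The two fragments therefore need not be interchangeable. There is a real risk that nYFP favours one destination or hides another, and neither the binding mutant nor more cells would reveal it.

Would your initial screen have caught that? It only asks whether each pairing fluoresces, so a dimmer pair lighting up mitochondria could be discarded without ever meeting a marker. You will already have those constructs, which makes looking cheap. Agreement would be reassuring, although both pairs have C-terminal tags and could share a bias.

So I am fairly confident that this supports a plastid pool but is not enough to drop the other organelles. Take the reciprocal pair, with cYFP on the small protein, through the same three markers even if it is dim, and locate the small protein independently by fractionation using a short epitope at its other end. Narrow the follow-up to plastids if both agree.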